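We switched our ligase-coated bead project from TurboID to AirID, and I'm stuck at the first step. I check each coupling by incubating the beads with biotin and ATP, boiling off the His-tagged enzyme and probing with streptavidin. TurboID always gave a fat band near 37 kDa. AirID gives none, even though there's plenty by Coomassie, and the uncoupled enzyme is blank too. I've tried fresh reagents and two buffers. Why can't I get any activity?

You probably have activity that this assay misses. Your band measures self-biotinylation, which TurboID does heavily, whereas unfused AirID normally gives no detectable band even when active. That would explain the blank uncoupled enzyme too.

Give it a substrate, ideally an AviTag protein that runs well away from 37 kDa. Try about 1 µM AirID with 5 µM substrate, 50 µM biotin, 1 mM ATP and 5 mM magnesium chloride at pH 7.5 to 8, sampling after 3 hours and overnight at 26 to 37 °C. Include no-enzyme and no-ATP controls. Use wild-type BirA as the positive, since TurboID may not label AviTag.

That establishes catalysis only. For proximity labelling, try an anti-His antibody, which binds the enzyme. BSA at 0.5 mg/mL is a less sensitive acceptor, so a blank there proves little.

Use a substrate that gets labelled as your bead assay, with Coomassie to measure loading. If BirA labels the AviTag protein but uncoupled AirID doesn't, check the AirID sequence and purify a fresh soluble batch.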